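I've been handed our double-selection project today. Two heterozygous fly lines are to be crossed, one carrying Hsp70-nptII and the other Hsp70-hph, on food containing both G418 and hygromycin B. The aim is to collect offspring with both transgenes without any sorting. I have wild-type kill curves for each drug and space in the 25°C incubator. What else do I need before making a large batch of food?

Basal Hsp70 expression can protect against G418 while failing against hygromycin, so even my double carriers could die. Diluting the hygromycin would invite escapers.

I'll plan 30-minute shocks at 37°C on days 1, 3, 5 and 7 after setup. Because the need varies by site and the hph evidence is narrow, I'll first titrate the mixture with and without heat, including single carriers and non-carriers. I want the lowest doses that leave only double carriers by PCR, at about a quarter of the yield from vehicle vials heated alike.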